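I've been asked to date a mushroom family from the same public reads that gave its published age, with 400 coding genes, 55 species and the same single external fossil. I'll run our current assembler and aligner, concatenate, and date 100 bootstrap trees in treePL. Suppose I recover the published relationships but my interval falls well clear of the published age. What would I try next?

I could add replicates, or resample genes instead of sites, but both stay inside one way of turning raw material into measurements. Scatter within a method says little about the distance between methods. Molars show this nicely: the same teeth can be larger than a developmental model predicts when measured by length, and smaller when measured by area.

My pipeline and the earlier one would be two such measures of the same reads. Each interval would leave out the difference between them, and I might announce a corrected age when I had only found an alternative.

In plants, processing alone can move treePL ages by tens of percent while preserving the backbone. For fungi that's a suspicion, so I'd test it by reproducing the original pipeline alongside mine, including a codon-aware alignment. I'd filter each at about 15%, 50% and 80% gene recovery, keeping the node-defining taxa, then recompute branch lengths, smoothing and dated bootstraps under the same calibration. Where intervals separate, I'd compare crown-to-calibration depth ratios on shared taxa and change one step at a time. I'd choose a preferred age on data quality and lead with the range across defensible versions.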